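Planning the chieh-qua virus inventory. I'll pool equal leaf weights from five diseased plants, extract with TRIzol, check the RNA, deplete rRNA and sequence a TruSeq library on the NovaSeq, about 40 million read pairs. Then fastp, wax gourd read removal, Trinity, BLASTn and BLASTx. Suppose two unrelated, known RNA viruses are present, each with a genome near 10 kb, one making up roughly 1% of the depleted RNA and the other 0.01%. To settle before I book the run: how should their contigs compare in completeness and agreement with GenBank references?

The arithmetic on depth settles most of this. Assuming 150-base paired reads and roughly proportional representation in the library, the 1% virus gets about 400,000 pairs, or 12,000-fold coverage, and the 0.01% virus about 4,000 pairs, or 120-fold. Assembly generally needs only a few tens-fold, so the rarer virus could lose half its reads to duplicates and trimming and still assemble well.

Could library preparation or assembly manufacture convincing viral contigs? Random errors are outvoted at either depth, and unrelated viruses share too little sequence for Trinity to be likely to join them. Occasional chimeric junctions can occur, but mapping the reads back will expose them. Inventing a coherent 10 kb genome supported by thousands of pairs is implausible, and index hopping at that level would require a heavily infected library in the same run.

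Pooling could also mix strains of one virus. Divergent strains can split contigs, and very deep coverage can add redundant variants, so the abundant virus may even look less tidy. Trinity's read normalisation helps with the depth, and ordinary variation within a strain will barely affect the consensus.

I would book the run as planned. Expect both viruses to give near-complete genomes in one or a few contigs, perhaps missing some terminal bases, which would need RACE. Both should match their GenBank references convincingly, probably above 90% nucleotide identity if close isolates have been deposited. Any difference in identity will mainly reflect how far your isolates have diverged from those references, with little effect from the hundredfold difference in abundance.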